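Dear student,

Someone culturing mouse blood stem cells would naturally assume that an inhibitor which leaves growth untouched has hit a dispensable pathway. Yet inhibitors that lower interferon signalling can seem harmless in albumin medium and impair growth without it. Inflammatory cytokines possibly replace the lost signal, although albumin might simply bind the drug.

The general risk is that a backup sustains the outcome you measure. Now consider your plan.

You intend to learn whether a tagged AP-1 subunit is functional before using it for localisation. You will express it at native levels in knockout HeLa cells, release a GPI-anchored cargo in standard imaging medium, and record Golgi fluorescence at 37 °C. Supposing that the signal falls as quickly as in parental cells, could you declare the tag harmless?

Golgi emptying is your equivalent of growth, and your backup is better established than those cytokines. Cells lacking AP-1 discharge cargo at normal speed through microtubule-dependent, apparently unsorted tubules. A completely dead construct would therefore pass.

Compare parental, knockout and reconstituted cells with and without nocodazole, using 10 µM from four hours before release onward. In the drug, expect the knockout to take nearly twice as long as the parent. A functional construct should close that gap. Then examine the carriers with microtubules intact, where it should also eliminate the excess tubules.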